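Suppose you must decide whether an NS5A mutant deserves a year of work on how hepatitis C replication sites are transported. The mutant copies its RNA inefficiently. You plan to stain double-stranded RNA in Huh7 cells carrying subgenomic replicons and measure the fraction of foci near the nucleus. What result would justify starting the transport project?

Write the perinuclear fraction as F(m, r, p), since it may depend on the mutation m, replication r and protein level p. Subtracting wild type changes all three at once, so that difference cannot isolate m.

A plasmid sets r to zero, but the answer there need not hold during replication. Certain NS5A mutants cluster under plasmid expression and not in replicons.

Instead, hold r and p at the mutant's values, using a replication-defective control c from a separate region:

D = F(m, r, p) − F(c, r, p).

If reduced levels explain everything, D is about zero. For NS5A staining in Huh7 cells, it can be positive, since in one isolate at least, S225A clusters and the equally impaired P315A does not. Findings vary among laboratories, so measure D for your own RNA foci whatever a plasmid suggests.

Verify matching RNA and protein at fixation, include wild type, and score random, similarly stained cells blind. Start the transport project if the mutant repeatedly shifts while two matched controls resemble wild type.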